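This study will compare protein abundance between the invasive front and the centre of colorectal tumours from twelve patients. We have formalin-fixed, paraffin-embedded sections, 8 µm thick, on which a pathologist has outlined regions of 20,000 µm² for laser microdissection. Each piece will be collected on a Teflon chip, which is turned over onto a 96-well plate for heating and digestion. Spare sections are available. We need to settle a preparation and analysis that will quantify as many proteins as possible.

The default extraction liquid will be 13 µL of 25 mM triethylammonium bicarbonate (TEAB) in water, with no detergent. Dodecyl maltoside (DDM) is customary for limiting adsorption, but a droplet hanging from Teflon probably loses little protein to its small contact patch. In this format, identifications tend to fall as DDM is added, even at low doses. DDM also lowers the surface tension that holds the droplet.

Preparation will proceed as follows.

1. We will cover each piece with 13 µL of buffer. If collecting directly into buffer, we will start with 15 µL and finish within 40 minutes.
2. We will invert the chip over a prechilled plate, heat it on a 90 °C block for 40 minutes with the block lid off, and cool it for five minutes.
3. We will add 2.5 µL of trypsin/Lys-C at 10 ng/µL and digest in the hanging droplet for one hour at 37 °C.
4. We will add 1 µL of 10% formic acid and spin into conditioned C18 tips at 800 × g for one minute.
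5. We will search the spectra without fixed cysteine alkylation.

Droplets that fall or lose much more than 1 µL will be flagged. Reagent and empty-membrane blanks will accompany each batch, since background alone can contribute several hundred protein groups.

Support for omitting DDM is narrow, and results differ between laboratories. Before processing the cohort, we will therefore compare no DDM with 0.02% and 0.1%, using at least five matched spare regions per condition. Each condition will be searched separately so that shared identifications cannot blur a difference. We will compare protein and peptide counts, coefficients of variation and missed cleavages, and adopt DDM only if it clearly helps.

The chosen preparation will then be used throughout. Front and centre log intensities will be compared within patients, with false discovery rate control.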